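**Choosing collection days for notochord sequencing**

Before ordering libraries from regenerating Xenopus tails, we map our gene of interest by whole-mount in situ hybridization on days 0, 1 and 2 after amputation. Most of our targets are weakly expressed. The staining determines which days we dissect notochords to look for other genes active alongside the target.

1. Optimize on healed tails, because their covered notochords can stay blank under conditions that stain fresh cuts.
2. Digest with proteinase K for 15 minutes to help reagents enter.
3. Give every wash in PBS with 0.2% Tween 10 minutes, allowing time for exchange.
4. Develop for about 24 hours in BM Purple with levamisole, since weak signal emerges slowly. Stop sooner if sense controls darken.
5. Probe sections before dropping a collection day, because these lightly tested timings do not guarantee equal access.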